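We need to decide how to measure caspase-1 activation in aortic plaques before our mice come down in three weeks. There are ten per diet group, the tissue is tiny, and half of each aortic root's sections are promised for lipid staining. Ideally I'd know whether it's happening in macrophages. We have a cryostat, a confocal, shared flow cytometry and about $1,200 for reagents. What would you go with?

I'd use FAM-YVAD-FMK (FLICA) on unfixed root cryosections with a CD68 co-stain, backed by ASC speck staining on adjacent sections. That locates the signal while using little tissue. FLICA also labels other caspases, and specks show inflammasome assembly rather than activity, so the case rests on their agreement. Ordinary caspase-1 antibodies also detect the inactive precursor.

- At harvest, perfuse with cold PBS and freeze the roots unfixed in OCT. Agree this with whoever does the lipids, as Oil Red O works fine after fixing the slides.
- Cut 8 µm serial sections and allocate three or four matched levels per mouse to each assay.
- Apply FLICA to freshly cut sections, starting at the kit's recommended dilution for one to two hours. Wash, fix, then stain with rat anti-CD68 (FA-11, about 1:200) and DAPI. Choose far-red FLICA if available, since elastin and plaque glow green.
- Pretreat a neighbouring section with Ac-YVAD-CMK at 50 to 100 µM, and include a no-probe control. Caspase-1 knockout plaque is more convincing if you can borrow some.
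- For ASC, try AL177 at about 1:200 on fixed sections, ideally checked against knockout tissue. Count compact, bright specks.

Score blind, reporting FLICA-positive fraction and specks per CD68-positive area, with one value per mouse. The kit, inhibitor and two antibodies will be close to your budget, so get quotes and borrow secondaries.

Order now and pilot on a spare plaque-bearing mouse, with LPS plus nigericin-treated macrophages as a positive control. If the inhibitor doesn't reduce the FLICA signal, make ASC your main imaging readout.

Also snap-freeze each arch. Blotting for cleaved caspase-1 p20 with Casper-1 is the most direct confirmation, although you may need to pool arches and stretch the budget. I'd choose flow only if macrophage subsets were essential, because digestion yields few cells and loses fragile, pyroptotic ones.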